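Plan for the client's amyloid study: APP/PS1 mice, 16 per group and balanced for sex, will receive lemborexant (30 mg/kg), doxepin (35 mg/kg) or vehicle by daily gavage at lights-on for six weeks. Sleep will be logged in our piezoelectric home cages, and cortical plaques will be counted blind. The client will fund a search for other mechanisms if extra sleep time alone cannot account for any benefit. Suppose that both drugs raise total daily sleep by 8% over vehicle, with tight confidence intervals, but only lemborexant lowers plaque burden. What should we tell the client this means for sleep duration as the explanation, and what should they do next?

Piezoelectric scoring infers sleep from stillness and regular breathing, a signature calibrated against EEG in undrugged mice. It works because a motionless mouse breathing that way is usually asleep. Our comparison needs that relationship to hold equally well under two different drugs.

Lemborexant blocks orexin signalling and should produce fairly natural sleep. Doxepin at 35 mg/kg is unlikely to be a selective antihistamine, since it also affects muscarinic receptors, adrenergic receptors and monoamine uptake. It could leave mice awake but still, with breathing regular enough to score as sleep. On a baseline near twelve hours, 8% is about an hour, so misreading a small fraction of waking could supply much of the apparent gain. Tight confidence intervals would not reveal this, because a consistent bias can be measured very precisely.

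The other parts look sounder. Vehicle gavage controls for handling, sex is balanced, and blind counting protects the plaque result. Plaque burden is variable, but sixteen per group is reasonable, and we can take the supposed difference between drugs as given. Both are dosed at lights-on, so the schedule itself does not separate them.

If the sleep gains really are equal, then sleep stage, timing, a direct orexin effect or an offsetting harm from doxepin could explain the plaques. Each involves something beyond total duration and would justify the client's search. But if doxepin added little real sleep, duration alone could explain everything. The funding decision therefore rests on the one distinction our cages cannot reliably make.

We should tell the client that sleep duration is not yet ruled out. Before funding the mechanism search, they should measure total sleep by EEG/EMG in APP/PS1 mice on the same three regimens, including sustained dosing. Sedation being scored as sleep is an unproven risk, but plausible enough at this doxepin dose to hold the spending.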